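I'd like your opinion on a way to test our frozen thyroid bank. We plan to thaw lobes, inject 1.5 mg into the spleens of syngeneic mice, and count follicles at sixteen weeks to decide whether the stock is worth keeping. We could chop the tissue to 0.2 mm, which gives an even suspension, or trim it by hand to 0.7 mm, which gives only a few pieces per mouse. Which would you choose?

Most people would worry about the slow start of frozen grafts, but they can catch up by sixteen weeks, so your endpoint allows for it.

I'm more concerned that your test includes a preparation step that could itself destroy what you are counting. Dividing anything made of small working units breaks those along each new face, and fine division leaves few untouched.

Your units are follicles with their capillaries. Such breakage is probably why 0.2 mm thyroid fragments can be gone from the spleen in a month. Their short diffusion distance seems to help little, as circulation returns in roughly two days. You could find empty spleens and throw away a good bank.

I would trim to 0.7 mm and go no larger, because the thin spleen may bleed. Suspend four to eight pieces in 75–100 µL of 0.75% hyaluronic acid and use a 20G needle. They will squeeze through its slightly narrower bore. Not every lab sees this size effect, so check it with equal masses of fresh tissue at both sizes before spending frozen stock.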